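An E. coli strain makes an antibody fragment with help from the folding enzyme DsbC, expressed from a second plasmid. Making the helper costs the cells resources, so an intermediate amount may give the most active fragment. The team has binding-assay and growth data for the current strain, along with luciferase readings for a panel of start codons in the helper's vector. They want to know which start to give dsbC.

Consider what generates each reading. With upstream DNA fixed, write the expression of gene j from codon c as

E(c, j) = A(j) × S(c) × K(c, j).

Here A is the gene's baseline, S is the codon's general effectiveness, and K is their interaction, probably reflecting mRNA folding and neighboring starts. Define S and K as 1 for the standard start.

Normalizing to that start cancels A but leaves S × K. The luciferase panel therefore predicts DsbC only if both genes share K. Yet K can differ severalfold, enough to reorder even canonical starts, and no luciferase replicate reveals its value for dsbC.

The variation must therefore be made on dsbC. Inspect its first codons for other in-frame starts, randomize its start with NNN primers, and sequence the pool to confirm even representation. Screen for active fragment and growth against the parent.

If a fraction f of variants is acceptable, n colonies all miss with probability (1 − f)^n. For 95% success, take n ≥ ln(0.05)/ln(1 − f), or 47 colonies when four of 64 codons suffice. Finally, sequence the winners and confirm them in fresh constructs.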